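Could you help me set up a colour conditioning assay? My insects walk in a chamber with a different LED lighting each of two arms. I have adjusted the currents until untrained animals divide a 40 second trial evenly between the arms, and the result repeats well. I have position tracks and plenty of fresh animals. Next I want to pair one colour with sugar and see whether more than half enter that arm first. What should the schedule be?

Start by recalibrating on first entry, because you have balanced one readout and intend to score another.

Ignoring switching, equal time means pA × dA = pB × dB, where p is the fraction entering and d is their mean stay. If A holds animals twice as long, balancing time will tend to dim it until only about a third choose it first. That bias will repeat reliably and could mask or mimic learning.

1. Fix the readout and trial length now. Even a time match holds only for the window in which it was made.
2. Show each light alone and measure the fraction of entrants that leave. Unequal fractions warn that entry and time will disagree. Do not substitute approach speed, which does not reliably predict first choice.
3. Offer the pair at several intensity ratios. Calculate the fraction entering A first and the index (tA − tB)/(tA + tB), where t is time in each arm. Fit both against log ratio. Use the ratio where first entry is 0.5, or, if you decide to score time, where the index is 0.
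4. Confirm with fresh animals, requiring your readout's confidence interval to lie within a margin chosen beforehand. Also plot the fraction in each arm every second. Curves that separate and then cross reveal cancelling biases. You can look for this in your existing tracks today.
5. If the two balance points differ, further adjustment will probably exchange one bias for the other. Change colours, or compare trained animals with measured control first choices and time courses instead of 50:50.
6. Give controls the same light exposure as trained animals, since a few brief exposures can reduce preference for a colour.

The explanation based on stay length is plausible but unproven. Balancing on first entry is also untested and should leave excess time in the light that holds animals longer, so inspect both readouts when you confirm.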